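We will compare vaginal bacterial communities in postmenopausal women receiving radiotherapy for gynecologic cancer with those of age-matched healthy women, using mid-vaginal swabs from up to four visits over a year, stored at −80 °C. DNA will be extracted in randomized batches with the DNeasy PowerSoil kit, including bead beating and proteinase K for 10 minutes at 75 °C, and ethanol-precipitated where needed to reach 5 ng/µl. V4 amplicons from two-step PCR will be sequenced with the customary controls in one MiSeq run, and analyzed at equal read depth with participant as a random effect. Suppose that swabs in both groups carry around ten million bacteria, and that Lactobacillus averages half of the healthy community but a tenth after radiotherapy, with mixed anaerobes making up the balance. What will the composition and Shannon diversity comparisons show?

Before interpreting the profiles, we will consider whether DNA from reagents or handling could account for them. Such contamination matters when a sample supplies so little template that the background competes with it. Reagent background is typically on the rough order of hundreds to thousands of genome equivalents per extraction, whereas our swabs carry around ten million bacteria. Even with only 10% recovery, it would contribute roughly 0.1% of reads or less, against a difference of 40 percentage points in Lactobacillus. Precipitating a dilute extract concentrates sample and background together, leaving their ratio about the same. Both groups also have similar bacterial loads, are extracted in randomized batches and share one sequencing run, so neither should receive more background. The controls will identify any stray taxa, and these would carry very little weight in the Shannon index.

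The profiles can therefore be read as reflecting the vaginal communities. Shannon diversity rises as reads are spread more evenly among taxa, which is what happens when mixed anaerobes replace a dominant organism. As a rough illustration, a community with one Lactobacillus type at 50% and ten equally abundant anaerobes has an index of about 1.8 in natural log units. Reducing Lactobacillus to 10% raises this to about 2.4. Individual women will vary widely, and the precision of the comparison will depend mainly on how many we enroll. Equal read depth keeps the samples comparable, and the participant random effect accounts for repeated visits.

We expect a clear difference in composition, with Lactobacillus averaging near half of the reads in healthy women and near a tenth after radiotherapy, and with mixed anaerobes correspondingly enriched. Shannon diversity will be higher in the radiotherapy group, and we will read both findings as real differences between the groups' communities.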